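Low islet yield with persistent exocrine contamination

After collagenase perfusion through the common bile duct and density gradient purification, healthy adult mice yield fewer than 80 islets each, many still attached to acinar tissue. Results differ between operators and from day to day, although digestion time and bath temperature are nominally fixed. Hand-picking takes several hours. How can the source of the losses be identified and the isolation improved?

The likeliest cause is incomplete pancreatic inflation, which leaves islets attached to acinar tissue and dragged into the gradient pellet. Stain the pellet with dithizone: attached islets indicate underdigestion, free islets a gradient fault, and fragments overdigestion.

1. Standardise perfusion. Clamp the ampulla, inject 2 to 3 mL of cold collagenase, and record whether the splenic tail inflates.
2. Titrate one enzyme lot. Start with collagenase P at 1 mg/mL in calcium-containing HBSS for 11, 14 and 17 minutes at a measured 37°C.
3. Fix the shaking routine, stop at a fine sandy suspension, and quench with cold serum-containing buffer.
4. Drain the pellet well before adding Histopaque, and spin without the brake.

Having two operators swap pancreata after perfusion reveals where they differ. If gradients remain unreliable, collect islets on a 70 µm strainer instead. Expect 150 to 250 per mouse, depending on strain.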